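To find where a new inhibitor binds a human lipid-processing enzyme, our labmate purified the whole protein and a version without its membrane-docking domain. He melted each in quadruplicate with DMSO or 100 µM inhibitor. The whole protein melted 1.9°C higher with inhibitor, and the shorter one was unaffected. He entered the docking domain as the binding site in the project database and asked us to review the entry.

The entry goes beyond the data. Membrane-docking domains often expose hydrophobic surfaces that hold assorted molecules loosely. A detergent could yield the same small, domain-dependent rise, and quadruplicates show only that the rise is repeatable.

He should repeat the plate with 100 µM CHAPS as a separate condition for both constructs, using about 7.5 µM protein and equal DMSO throughout. For each additive, he should subtract the vehicle melting temperature and compare the patterns. This control has a mixed record across laboratories, and detergents may push melting temperatures down as well as up, so he must determine the effect on this enzyme himself.

He also needs to show saturation independently. A surface plasmon resonance concentration series, fitted to R = Rmax × C/(Kd + C), should reach a plateau consistent with plausible stoichiometry. If it does and the constructs agree, the assignment can stand. If the response keeps climbing and CHAPS resembles the inhibitor, he should record a domain-dependent interaction without evidence of a specific site at those concentrations. The compound could still inhibit the enzyme.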